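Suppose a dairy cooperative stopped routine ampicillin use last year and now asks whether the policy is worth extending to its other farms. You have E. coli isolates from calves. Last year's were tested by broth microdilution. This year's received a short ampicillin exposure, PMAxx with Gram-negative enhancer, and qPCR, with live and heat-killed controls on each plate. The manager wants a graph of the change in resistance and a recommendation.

Before you draw that graph, ask what a resistant isolate would look like this year. It might look dead. The dye blocks amplification from permeable cells, and after ampicillin the enhancer can wipe out the signal even from resistant ones. Your assay alone could make the policy seem a triumph. Would the controls warn you? No, because neither saw the drug.

So take a known resistant strain and a known susceptible strain, each with and without ampicillin. Try no dye, dye alone, and dye with enhancer. Subtract the Ct without dye from the Ct with dye. You want the condition in which exposed resistant cells resemble live cells while susceptible cells show a larger difference. Expect that to be dye alone. Then retest this year's collection, carrying both exposed strains on every plate. Until then, the vanished signals are indeterminate.

If the manager adds tetracycline, choose afresh, because there omitting the enhancer can inflate resistance. These patterns rest on very few strains, so confirm by microdilution before you advise anyone.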